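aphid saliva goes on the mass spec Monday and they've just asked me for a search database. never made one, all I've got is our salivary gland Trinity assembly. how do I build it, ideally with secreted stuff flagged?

They need a protein FASTA, which you can make in a day. Run TransDecoder.LongOrfs on the assembly with `-m 50`, since the default 100 residue minimum loses small effectors, then TransDecoder.Predict. Retaining ORFs with DIAMOND hits to aphid proteins helps if you have time. Remove duplicates with `cd-hit -c 1.0` and strip the terminal asterisks.

Run SignalP 6 in eukaryote mode, then DeepTMHMM on the positives, or use Phobius for both jobs if installation holds you up. Flag proteins with a signal peptide and no transmembrane helix after it. Keep short, unique IDs, put the flag in the description, and save a matching spreadsheet. Flagging can wait until after the search.

TransDecoder sometimes starts too far upstream, making Phobius read a signal peptide as a helix near the N terminus. For hits with such a helix, trim a copy to the nearest methionine before it, rerun Phobius and flag provisionally if a signal peptide appears.

Keep all the proteins in the database, because incomplete transcripts often lack their signal peptide and some real salivary proteins never have one. Add the Buchnera proteome, the host plant proteome, and your aphid's or a close relative's published proteins to cover assembly gaps.

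Tell the facility that the file has no decoys or common contaminants, which they usually add themselves. Ask for a semi-tryptic search too, as it can catch the mature N termini left by signal peptide cleavage.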